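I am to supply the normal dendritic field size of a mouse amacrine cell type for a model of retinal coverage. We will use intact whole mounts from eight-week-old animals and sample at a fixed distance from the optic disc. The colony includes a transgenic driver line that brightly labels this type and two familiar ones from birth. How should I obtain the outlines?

Severed dendrites would be the usual concern, but whole mounts let me choose cells well clear of any cut.

The convenient route bothers me for another reason: my means of seeing each cell would have been operating inside it while it grew. Anything that works on living material can shift the property being recorded, and if all specimens receive it, they can agree beautifully on an altered value. I remember that antibody used to mark a secreted protein can trap it and, alongside an actin drug, promote fusion between secretory granules that gets blamed on the drug alone.

My equivalent of the antibody is the transgene. In Drosophila, a split-GAL4 line can apparently stunt the arbors it marks, with toxicity an untested explanation. I can only suspect the same in mice, but undersized fields would put false gaps in our model, and neither brightness nor repetition would warn me.

So I will use the line for a first survey, and measure its two familiar types against the same types labelled by other means. Shortening in both would implicate it. I will also dye-fill the target in non-transgenic littermates, recognising it by soma position and stratification depth, and leaving field size out of the identification. If the line is harmless, the widths should match. Until then, I will mark them as possible underestimates and run the model with larger fields as well.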